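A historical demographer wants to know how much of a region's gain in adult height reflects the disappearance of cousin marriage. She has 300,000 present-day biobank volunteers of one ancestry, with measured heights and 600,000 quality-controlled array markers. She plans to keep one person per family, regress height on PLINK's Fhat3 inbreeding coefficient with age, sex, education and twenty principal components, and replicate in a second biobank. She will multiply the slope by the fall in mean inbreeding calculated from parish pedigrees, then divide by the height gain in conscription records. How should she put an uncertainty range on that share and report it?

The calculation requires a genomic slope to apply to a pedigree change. Do the two measures vary for the same reason? Cousin marriage creates long identical segments, making even rare, ungenotyped variants homozygous. Among mostly outbred volunteers, much of Fhat3's variation is chance homozygosity at common markers. If rare recessive variants reduce height, that variation acts as noise, flattening the slope and understating the share. Neither sample size nor replication would remove it.

Which variants matter cannot be settled by argument. Limited experimental evidence points to rare ones, but results differ between laboratories, so she should check in her own data.

She should estimate the slope from the genome fraction in runs of homozygosity longer than 1.5 Mb, and compare it with Fhat3's. Twice the variance in Fhat3 would predict roughly half the slope. She can then bootstrap volunteers, parishes and conscription records, recomputing the share from the runs-based slope. The report should give the central 95% in millimetres and percent, with the Fhat3 result alongside, noting that social confounding lies outside that interval.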